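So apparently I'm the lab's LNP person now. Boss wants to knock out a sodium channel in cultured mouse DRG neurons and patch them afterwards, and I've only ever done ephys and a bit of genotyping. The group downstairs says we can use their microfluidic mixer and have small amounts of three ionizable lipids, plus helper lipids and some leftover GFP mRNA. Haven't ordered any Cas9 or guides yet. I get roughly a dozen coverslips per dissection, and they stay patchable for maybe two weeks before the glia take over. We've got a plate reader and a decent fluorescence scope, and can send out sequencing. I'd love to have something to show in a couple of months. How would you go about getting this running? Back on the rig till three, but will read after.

I'd check the three lipids for delivery and toxicity with GFP first, and order Cas9 mRNA, three modified sgRNAs and a nontargeting control now.

Have downstairs help mix ionizable lipid:DSPC:cholesterol:PEG-lipid at 50:10:38.5:1.5 molar, N/P 6, and 3:1 pH 4 buffer:ethanol, then dialyse into PBS and quantify with RiboGreen. Try 0.1, 0.3 and 1 µg/mL RNA with 1 µg/mL ApoE, counting healthy green neurons by microscope. Keep dimmer lipids, since they may deliver the much longer Cas9 mRNA and its guide better.

Next, package Cas9 and guide 1:1 by mass, plus a little GFP. Choose your lipid by indels, using one guide, matched doses and three coverslips each. Dose on day one and sequence near day 14, since neuronal indels accumulate slowly. In month two, use the winner and patch blind as near day 14 as you can, allowing for editing and channel turnover. Glia skew sequencing, so suppress them with 1 to 2 µM AraC.

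If delivery stays poor, nucleofect Cas9 RNP before plating. Delivery data and pilot recordings are a realistic goal.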